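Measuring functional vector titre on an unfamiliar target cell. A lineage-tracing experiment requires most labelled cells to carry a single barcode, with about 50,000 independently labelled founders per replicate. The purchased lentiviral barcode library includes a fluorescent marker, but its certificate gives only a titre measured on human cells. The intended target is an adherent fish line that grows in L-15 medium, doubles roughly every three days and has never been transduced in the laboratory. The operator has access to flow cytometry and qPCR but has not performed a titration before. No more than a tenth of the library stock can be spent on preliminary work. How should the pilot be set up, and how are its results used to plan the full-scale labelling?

Titrate by flow cytometry on the fish cells under the intended labelling conditions, then aim for about 10% positives. At that level, Poisson statistics predict that roughly 95% of labelled cells carry one barcode.

1. Aliquot the stock so that pilot and experiment have the same thaw history. Check tolerance of 4 to 8 µg/mL polybrene without vector.
2. Seed 50,000 cells per well in 24-well plates, at their usual temperature without added CO2. Count a spare well at transduction.
3. Using at most 5% of the stock, test duplicate human-titre MOIs of 0.1, 0.3, 1, 3 and 10, plus untransduced controls. Change the medium after 24 hours.
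4. Read at days seven and fourteen, using the plateau value.
5. From wells with 2 to 20% positives, calculate titre as cells at transduction multiplied by the positive fraction, divided by millilitres of vector.

For 50,000 founders, transduce 500,000 cells per replicate, or a million if sorting loses half. Keep cell density, vector concentration and medium depth constant, and confirm the dose with the remaining pilot allowance. The library should contain at least a million evenly represented barcodes to keep sharing between founders to about 5% or less.

If labelling is poor, run vector qPCR on passaged cells. Plentiful copies suggest a weak marker promoter, while few call for spinoculation or a tolerated warmer incubation.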